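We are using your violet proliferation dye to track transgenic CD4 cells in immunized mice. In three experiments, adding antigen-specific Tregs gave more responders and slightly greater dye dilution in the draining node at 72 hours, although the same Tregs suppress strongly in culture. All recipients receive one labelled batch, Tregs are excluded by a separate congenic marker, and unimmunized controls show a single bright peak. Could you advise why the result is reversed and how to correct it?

The effect is probably biological, since your controls argue against a labelling problem. We suggest checking these in order:

1. Tregs may be retaining divided responders in the node while control cells leave, raising counts and dye dilution despite suppression. To check, compare absolute counts and dye profiles on days three, four and five in the node, blood, spleen and immunization site. More in the node with fewer elsewhere suggests retention. Less dilution later, with lower overall counts and unchanged Annexin V staining, supports reduced proliferation.
2. The Tregs may be losing Foxp3, or contaminating effectors may be expanding and providing help. Stain for Foxp3 at transfer and harvest, and sort more stringently or use fresh Tregs if it falls.
3. Strong priming can mask suppression at 72 hours. Try tenfold less antigen and extend the harvests to day seven.

Include a group receiving conventional transgenic cells instead of Tregs to test whether the increase is Treg-specific. If it persists across sites and days with stable Tregs, measure effector cytokines, which can be suppressed despite continued division.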